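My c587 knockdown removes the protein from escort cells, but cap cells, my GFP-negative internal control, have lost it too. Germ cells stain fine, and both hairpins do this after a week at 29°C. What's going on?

Most likely c587 is knocking the gene down in cap cells too. Expect this with strong hairpins, even if you rear at 18°C and shift only the adults. Gal4 activity too weak to give visible GFP is probably enough for RNAi, and c587 is also active in the larval somatic precursors that produce both cell types. Two hairpins make an off-target effect unlikely, and the germ cell signal shows that the stain works.

Whether the loss starts in larvae or adults is uncertain. If you aren't using tub-Gal80ts, add it, raise the flies at 18°C and shift to 29°C a couple of days after eclosion. This limits developmental knockdown but won't stop weak adult activity. Stain before the shift and at three and seven days, alongside a control hairpin. Loss before the shift indicates developmental knockdown, while loss afterwards suggests adult driver activity. G-TRACE under the same regime can help, but a negative result won't exclude knockdown.

A less likely possibility is that cap cells get the protein from escort cells, particularly if it is secreted, or need an escort cell signal to express it. Use smFISH or HCR to check. Transcript retained in cap cells favors protein transfer, whereas lost transcript means direct knockdown or lost signaling. Co-stain for Lamin C to confirm that the cap cells are still there.

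Use germ cells as your internal reference, and compare each cell type with the same type in control hairpin ovaries, since cap cells may start with less protein. For now, any phenotype could come from cap cells, escort cells or early follicle cells. To separate them, try another escort cell Gal4, FLP-out RNAi clones or cell-specific rescue, checking each by staining for the protein.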